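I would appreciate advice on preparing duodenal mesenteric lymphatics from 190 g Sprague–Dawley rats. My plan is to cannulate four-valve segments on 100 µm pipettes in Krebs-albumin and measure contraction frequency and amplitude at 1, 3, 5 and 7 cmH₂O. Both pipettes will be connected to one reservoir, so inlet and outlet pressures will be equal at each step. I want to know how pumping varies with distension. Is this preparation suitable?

Yes, it is. Segments with three or four valves cause trouble when the question concerns imposed flow, because they rarely slow at gradients up to 4 cmH₂O. That work calls for two-valve segments, or luminal L-arginine when length is essential. Your shared reservoir imposes no gradient, so a weak flow response cannot affect your question. Equilibrate for 45–60 minutes at 3 cmH₂O and 37°C, then record frequency and amplitude at each pressure. Keep your four-valve segments and ordinary solution, and run the series as planned.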